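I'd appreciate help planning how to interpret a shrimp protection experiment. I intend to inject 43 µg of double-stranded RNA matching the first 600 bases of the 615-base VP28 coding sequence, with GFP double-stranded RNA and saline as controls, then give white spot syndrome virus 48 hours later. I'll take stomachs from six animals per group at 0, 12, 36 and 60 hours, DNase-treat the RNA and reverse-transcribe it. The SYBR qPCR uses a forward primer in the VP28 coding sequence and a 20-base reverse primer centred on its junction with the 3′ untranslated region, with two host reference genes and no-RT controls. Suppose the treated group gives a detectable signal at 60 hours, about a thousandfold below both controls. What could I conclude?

My first question is whether the assay could see the injected RNA. I estimate that 43 µg is roughly 6 × 10¹³ molecules, so even a tiny surviving fraction could outnumber viral transcripts, and neither DNase nor no-RT controls would expose it. However, the reverse primer covers coding bases 606–615 and ten untranslated bases, whereas the injected sequence ends at 600. It has no binding site there. The forward primer alone could copy carried-over material, but that gives at most about fortyfold linear accumulation, against roughly a billionfold from 30 exponential cycles. I would not expect a false product, and treated samples at time zero, with melt curves, will check this when carryover is greatest.

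Next I consider viral DNA, which does contain both primer sites. A thousandfold reduction is about ten cycles, so residual DNA that is trivial in controls could matter in treated animals. The planned no-RT reactions address this: if they are blank or at least five cycles later, DNA contributes about 3% or less.

I also wonder about general stimulation by double-stranded RNA, but the GFP group shares that exposure and still has a thousandfold more transcript.

With those controls clean, I would conclude that treatment reduced VP28 messenger RNA in stomach by about 99.9% in a sequence-specific way, and that the remaining signal is real, low-level viral transcription. A rise from 12 to 60 hours would suggest continuing infection. The reduction probably combines direct transcript cleavage with reduced viral spread, so I would use viral DNA loads and survival to quantify replication and protection.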